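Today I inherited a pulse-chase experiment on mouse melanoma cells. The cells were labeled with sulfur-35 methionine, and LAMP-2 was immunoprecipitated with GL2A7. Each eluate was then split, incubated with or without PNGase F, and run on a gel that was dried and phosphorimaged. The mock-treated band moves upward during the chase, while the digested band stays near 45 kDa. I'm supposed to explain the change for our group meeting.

The clone and enzyme make me pause. On a western, I'd expect GL2A7 to leave PNGase F-treated mouse LAMP-2 invisible, and I'd need an antibody validated on the digested form. That expectation rests on thin evidence, and labs differ, so I'd check it beside a mock if we ever blotted these samples.

But here the antibody finished its work before the enzyme went in. It captured LAMP-2 with the glycans still attached, and the image comes from radioactivity in the polypeptide. Removing sugars leaves that label in place. I don't need another antibody, and I can read this gel normally.

I'll size the bands against the markers and compare each digest with its own mock. Roughly 390 residues at 0.11 kDa apiece gives 43 kDa, so the product fits, with some room for O-glycans. The time points differ with their N-glycans on and coincide with them off. I'll tell the group that the upward movement reflects N-glycan maturation in the LAMP-2 we captured.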